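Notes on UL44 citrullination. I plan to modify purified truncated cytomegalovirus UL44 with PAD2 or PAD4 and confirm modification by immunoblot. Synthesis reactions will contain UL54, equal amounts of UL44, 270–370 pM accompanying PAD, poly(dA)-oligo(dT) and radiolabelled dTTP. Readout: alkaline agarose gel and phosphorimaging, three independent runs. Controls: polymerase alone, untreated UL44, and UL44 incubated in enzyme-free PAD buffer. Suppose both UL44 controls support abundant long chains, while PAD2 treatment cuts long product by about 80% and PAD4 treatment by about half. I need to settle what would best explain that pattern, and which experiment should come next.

UL44 supports long-chain synthesis by binding UL54 and holding it on DNA through basic surfaces. Citrullination removes positive charge from arginine, so it could readily weaken that tether. The active buffer-treated control excludes incubation and buffer carryover as major causes.

Accompanying PAD could conceivably inhibit synthesis itself by occupying DNA or modifying UL54. At 270–370 pM, however, it should be well below the template and protein concentrations usual in this assay, making 50–80% inhibition by sequestration unlikely. Catalytic interference would require substantial calcium, which dilution into a magnesium-based synthesis buffer should limit. Carryover is therefore an improbable explanation, and adding the same amount of PAD to untreated UL44 at reaction assembly would check it cheaply.

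The best explanation is that citrullination impairs UL44's function as a processivity factor, most likely by weakening DNA binding. PAD2's larger effect could reflect more extensive modification or different sites, which the immunoblot cannot resolve. The next experiment should be a quantitative DNA-binding titration, by filter binding or mobility shift, comparing untreated, buffer-treated and both modified preparations. Affinity should fall most after PAD2 and less after PAD4. If DNA binding is preserved, UL54 binding becomes the next candidate, with mass spectrometry then locating the modified arginines.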